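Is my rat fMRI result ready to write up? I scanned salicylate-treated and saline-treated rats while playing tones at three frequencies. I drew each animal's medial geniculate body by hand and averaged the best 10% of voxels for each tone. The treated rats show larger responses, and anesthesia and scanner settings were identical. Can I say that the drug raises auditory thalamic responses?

First repeat the analysis with one atlas outline, changing nothing else. Your drawings determine which few voxels can win, and that may affect one group more. In human colliculus, a tinnitus increase can disappear with a template and fixed voxels, apparently mostly through the outline. That evidence is narrow, so test your rats: calculate drawn minus atlas amplitude per animal and compare it between treatments. Then, within each outline, switch to one top-10% set chosen by an all-tones F-test. If the increase keeps its direction and approximate size, say so. Otherwise, call it method-dependent.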